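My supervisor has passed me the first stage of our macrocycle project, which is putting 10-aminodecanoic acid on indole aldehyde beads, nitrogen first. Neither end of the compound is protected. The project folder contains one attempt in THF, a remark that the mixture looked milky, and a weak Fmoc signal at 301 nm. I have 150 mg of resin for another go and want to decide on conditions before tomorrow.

A weak Fmoc signal means few anchored amines, and anchoring begins with a reversible condensation that releases water. So I need the compound in solution and the water taken away.

Acetic acid/methanol at 3:2 handles solubility, and works with excess amine even though it looks too acidic. Drying is where I could go wrong. Trimethyl orthoformate is tempting, yet a heap of 3 Å sieves should give about three times the loading. Orthoformate might consume amine or turn the aldehyde into its acetal, but the cause is unsettled and the ratio tentative. My own Fmoc assay will have to tell me what I get.

Tomorrow I dissolve 20 equivalents in glacial acetic acid (7.5 mL) and add it to resin and sieve pellets (5 g) in anhydrous methanol (5 mL). That shakes at 37 °C for 18 hours. Next I decant, leaving the pellets behind, and give the suspension 30 equivalents of NaBH3CN in anhydrous methanol (2.5 mL) for 18 hours at room temperature. The tube stays vented in the hood for hydrogen and HCN, and all liquids count as cyanide waste.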